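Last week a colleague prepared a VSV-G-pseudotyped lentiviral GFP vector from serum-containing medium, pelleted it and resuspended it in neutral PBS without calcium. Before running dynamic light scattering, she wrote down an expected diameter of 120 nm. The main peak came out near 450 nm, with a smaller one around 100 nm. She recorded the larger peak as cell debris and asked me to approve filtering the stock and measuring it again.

The prediction should have been roughly 400-500 nm. With little serum protein per virion, these vectors can self-aggregate even in neutral, calcium-free buffer, so filtering could discard about half the capsid protein. She should instead titrate serum up to 10% into several vector dilutions, keeping the pH below 7.4 and running matching blanks. Clusters should disperse as the serum-to-virus ratio rises. Because serum also scatters light, she should confirm that the treated aliquot keeps its signal through a 0.2 µm filter. Removal of the original peak by anti-VSV-G magnetic beads would further support its being vector.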